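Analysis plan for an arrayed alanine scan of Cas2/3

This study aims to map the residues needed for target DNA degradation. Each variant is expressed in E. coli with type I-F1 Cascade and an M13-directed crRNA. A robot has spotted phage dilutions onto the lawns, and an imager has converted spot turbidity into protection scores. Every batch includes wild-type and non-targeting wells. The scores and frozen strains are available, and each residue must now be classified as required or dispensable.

Imaging scores will not establish dispensability, because Cascade alone can suppress M13 and conceal an inactive variant. A strain omitting only Cas2/3 will be added to check this.

Classification will rest on transformation with a multicopy protospacer-and-PAM plasmid, under induction and full selection, in three independent runs. The endpoint is non-target divided by target colonies per microgram. Since Cascade itself interferes partially, its score defines zero Cas2/3 contribution, while wild type defines full contribution. Residues will be classified only when these references are clearly separated beyond replicate variation.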